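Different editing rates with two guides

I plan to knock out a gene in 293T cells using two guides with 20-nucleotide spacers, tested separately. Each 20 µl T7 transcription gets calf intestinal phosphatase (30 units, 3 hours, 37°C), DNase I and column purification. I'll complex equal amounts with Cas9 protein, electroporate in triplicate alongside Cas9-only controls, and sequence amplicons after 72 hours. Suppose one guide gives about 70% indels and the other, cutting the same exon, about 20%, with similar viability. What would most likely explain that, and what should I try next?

Both guides meet the same Cas9, cells and delivery conditions, and the 70% result shows that this system works. The question is whether the gap comes from the spacer sequences or from how the RNAs were made and their effects measured.

One possibility is innate immune sensing. T7 transcripts carry a 5′ triphosphate that can activate RIG-I, to a degree that varies with sequence. To turn 70% into 20%, that response would have to remove or arrest most of the edited cells. The phosphatase treatment is thorough, 293T cells respond weakly to such RNA, and viability is similar, so this is unlikely.

A second possibility is that equal amounts of RNA contain unequal amounts of usable guide. T7 initiates best on G, and columns do not reliably separate full-length RNA from longer or slightly shorter products. Matching the input corrects for poor yield, however, so most of one preparation would have to be defective. That is less likely than an ordinary difference between spacers, and a denaturing gel would reveal any gross defect.

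Spacer sequence itself readily produces a gap this large. It affects guide folding, Cas9 loading and cleavage, while the sequence around the cut affects how often repair leaves an indel. Sharing an exon makes a large chromatin difference less likely, but does nothing to equalize these properties.

The likeliest explanation is therefore that the second guide is intrinsically less effective. The practical step is to proceed with the 70% guide, check the fraction of frameshifting indels, and isolate clones with every allele disrupted and the protein absent, since 293T cells often carry more than two copies of a locus. If a second guide is needed to confirm a phenotype, screening two or three new spacers will probably be more productive than optimizing the weak one.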